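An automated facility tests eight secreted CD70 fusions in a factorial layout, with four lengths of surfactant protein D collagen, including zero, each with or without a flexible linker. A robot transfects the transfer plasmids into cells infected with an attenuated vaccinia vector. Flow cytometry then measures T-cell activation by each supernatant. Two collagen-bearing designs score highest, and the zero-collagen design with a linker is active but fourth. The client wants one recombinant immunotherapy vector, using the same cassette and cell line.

**Question 1. Does this experiment identify the best insert for the final vector?**

It provides only a shortlist. Whatever instrument reads it, supernatant activity is roughly protein concentration multiplied by activity per unit protein. Every well used a plasmid template, and concentration can change once the gene sits in the viral genome. Collagen-bearing fusions can be made so poorly there that a lower-ranked, collagen-free fusion clearly overtakes them. Neither extra wells nor a comparison at equal protein concentrations measures that change.

**Question 2. Which viruses should be made?**

Make the top design and the fourth-ranked linker design at the same time, adding a structurally different third if resources allow. This is the decision that matters most, because the two leaders share collagen and could fail together. Check that the collagen-free insert retains the N-terminal peptide and coiled coil, which let it oligomerise, and that the linker lies between the coiled coil and CD70.

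Its expression advantage is only a tentative expectation. Support is limited to one partner in Copenhagen vaccinia, with activity from HeLa cells, and the mechanism is unknown.

**Question 3. How should the facility make the final choice?**

1. Sequence and titre each recombinant stock.
2. Infect the production cells in parallel at one multiplicity of infection, and harvest together.
3. Run dilution series of the new supernatants and saved screening supernatants in the same cytometry session.
4. Record the dilution factor, D, that gives a fixed, unsaturated activation signal.
5. Calculate D(collagen)/D(collagen-free) for each setting. A ratio above one for plasmids and below one for viruses shows a reversal.
6. Probe a reducing immunoblot of the supernatants for a common epitope. Faint bands point to yield, whereas ordinary bands with little activity point to function or assembly. A non-reducing blot shows only disulfide-linked multimers.
7. Deliver the virus giving the most activity per volume over repeated infections, after checking that its replication matches the empty vector.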